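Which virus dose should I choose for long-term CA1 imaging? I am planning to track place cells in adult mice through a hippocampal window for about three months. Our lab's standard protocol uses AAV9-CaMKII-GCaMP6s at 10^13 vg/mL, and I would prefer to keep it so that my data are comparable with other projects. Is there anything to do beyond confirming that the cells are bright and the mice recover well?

Add an EEG check and find the lowest dose that gives usable signals. In the dentate gyrus, 200 nL of that preparation causes generalized seizures, and expression in granule cells is sufficient. They cluster at weeks 6–8 without an optical implant and can appear at weeks 2–4 with a fiber, so good recovery from surgery tells you little. If CA1 shares that vulnerability, or if your injection spreads substantially into the dentate, your place-cell data could be affected too.

Before replacing the protocol, monitor a few mice with video, EEG and EMG for 24–48 hours a week, starting in week 2 and continuing to week 10 or beyond. Screen 19–23 Hz power in 5-second windows shifted by 2 seconds, and review anything above 2–3 standard deviations by eye. Check dentate expression in histology afterward.

Should you find seizures, analyze those animals separately and repeat the pilot with GCaMP6f or a fiftyfold dilution, both of which nearly eliminate dentate-induced seizures in unimplanted mice. With clean EEG, keep your protocol at its lowest usable dose.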